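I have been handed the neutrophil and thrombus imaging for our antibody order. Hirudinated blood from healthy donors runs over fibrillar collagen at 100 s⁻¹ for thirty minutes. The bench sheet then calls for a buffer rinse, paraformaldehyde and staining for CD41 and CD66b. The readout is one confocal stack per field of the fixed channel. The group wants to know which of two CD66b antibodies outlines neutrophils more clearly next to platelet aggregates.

The rinse deserves a moment's thought. Replacing blood with buffer causes trouble when someone goes on to track living neutrophils, because the cells slow down and stop favoring the upstream direction. The likely reason is that the attractant fades once platelets stop arriving. For speeds or headings, I would have to image with blood flowing.

Here, though, the cells are fixed before any picture is taken, and I am judging a stain. There is no migration left to measure. Rinsing clears red cells and plasma proteins that would otherwise be fixed into the channel, so I will follow the sheet.

I will run paired channels from each donor, rinse both gently for the same time and fix them promptly. After blocking, each gets the CD41 antibody and one titrated CD66b candidate, followed by a wash to remove unbound antibody. I will use the same fluorophore and acquisition settings for both candidates and include a control without CD66b antibody. Then I will compare the signal at neutrophil borders with the background over neighboring platelets and recommend the antibody with better contrast.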